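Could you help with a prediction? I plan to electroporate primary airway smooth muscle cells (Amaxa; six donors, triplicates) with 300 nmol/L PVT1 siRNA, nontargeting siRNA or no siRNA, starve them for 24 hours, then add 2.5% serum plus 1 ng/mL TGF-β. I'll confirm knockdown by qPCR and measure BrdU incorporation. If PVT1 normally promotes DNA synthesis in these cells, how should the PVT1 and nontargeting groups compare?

The PVT1 siRNA group should incorporate less BrdU than the nontargeting group, provided your qPCR confirms substantial knockdown.

Starvation slows the cell cycle, and serum plus TGF-β then drives cells back towards S phase, when BrdU enters newly made DNA. If PVT1 supports that process, depleting it will leave fewer cells replicating during the labelling window. Expect a partial reduction, since some transcript will remain and serum acts through several growth pathways.

Electroporation with 300 nmol/L siRNA can itself stress primary cells and lower BrdU incorporation. However, both groups receive the same pulse and siRNA concentration, so that general burden should not create a difference between them. The nontargeting group should sit near or somewhat below the no-siRNA group, with the PVT1 group below both.

Donors will probably differ considerably in their baseline proliferation, so average each set of triplicates and compare PVT1 with nontargeting siRNA within donors, giving six pairs. You should see a PVT1-to-nontargeting ratio below one in most or all of them.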